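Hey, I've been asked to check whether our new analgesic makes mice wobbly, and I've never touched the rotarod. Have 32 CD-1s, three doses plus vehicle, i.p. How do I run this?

Train the mice first, then test each before and at several times after dosing, with eight per group. I'd use an accelerating rod, 4 to 40 rpm over 300 seconds, because it gives a graded measure of impairment.

On each of the two days beforehand, give them 30 minutes to settle in the room, a minute at 4 rpm, then three accelerating trials 15 minutes apart. Place them facing against the rotation so they walk forward. Stop the clock when a mouse falls or reaches 300 seconds. If it clings for one full turn, note the time and let it continue, so you can separate walking from holding on. Set any exclusion rule in advance, such as averaging under 60 seconds on day two, then randomize, balancing performance, sex and weight.

On test day, weigh them and take two baseline trials. Inject coded solutions at 10 mL/kg and run one trial at 15, 30, 60 and 120 minutes, adjusting those times to cover peak analgesia. Ideally your doses span the analgesic dose to three to ten times that, as tolerability and your animal protocol allow. Work in squads of four, one mouse per treatment, rotating lanes and cleaning and drying the rod between runs. Write out the timetable first, since staggered squads easily collide.

Record latency to fall, walking time (to the first clinging turn, or the trial's end if none), number of turns, speed at the fall, how the trial ended and any sedation or staggering. Video helps with four mice at once. Analyze dose by time with a repeated measures model, comparing each dose with vehicle using Dunnett's test. Shorter walking time fits wobbliness, while similar walking with fewer turns and earlier falls suggests reduced grip or motivation. You're hoping for analgesia at doses well below those that shorten either time, though eight per group can miss mild impairment.

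A positive control makes a negative result much more convincing, so if approved, give the vehicle mice diazepam at about 3 to 5 mg/kg i.p. a few days later and test at 30 minutes. For a simple pass or fail screen, use a fixed 10 rpm for 120 seconds instead. Beam walking is better for subtle wobbliness, and an open field helps identify sedation. Practice loading with spare mice if you can, as that's the fiddliest part.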